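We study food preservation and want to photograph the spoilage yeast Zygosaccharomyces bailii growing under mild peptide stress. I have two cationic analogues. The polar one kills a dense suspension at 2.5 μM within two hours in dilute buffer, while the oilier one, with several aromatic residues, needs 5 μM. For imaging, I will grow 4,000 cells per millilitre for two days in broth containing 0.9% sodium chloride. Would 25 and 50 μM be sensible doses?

The 50 μM dose could leave you no growing cells to photograph. Hydrophobic, aromatic peptides may keep much of their activity in salt, and a small inoculum with long exposure can offset what they lose. That analogue's sublethal dose could lie below 5 μM, while the polar one might need many times its buffer value.

First, repeat the killing assay with saline added to see which peptide retains activity. Next, prepare twofold dilutions of each from 0.4 to 100 μM in your broth, at 4,000 cells per millilitre. After two days, measure XTT reduction, checking that untreated yeast gives a good signal. Begin imaging cultures at one quarter to one half of each concentration that lowers the signal by 90%.

If you must guess, try 1.25 to 2.5 μM for the aromatic analogue and 20 to 38 μM for the polar one. These ranges come from limited Candida evidence and may not hold for your yeast. Keep a dilution plate alongside, and image only cultures with substantial but reduced growth and mostly intact membranes.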